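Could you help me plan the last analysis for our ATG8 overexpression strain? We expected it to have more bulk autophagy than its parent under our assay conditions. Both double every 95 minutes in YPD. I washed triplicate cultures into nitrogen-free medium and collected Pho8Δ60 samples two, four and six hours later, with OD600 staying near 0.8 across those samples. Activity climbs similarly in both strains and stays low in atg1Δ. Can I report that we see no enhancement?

Yes, provided the usual analysis bears that out. A Pho8Δ60 negative is suspect when it comes from rapidly dividing, fed cells, because growth dilutes the activated enzyme and can hide modest induction. That is when a hydroxyurea arrest is useful. Your samples came from nitrogen-free cultures at constant density, so the enzyme was already free to accumulate, and an arrest would only add drug stress.

I would finish as follows.

1. Check that the phosphatase reactions were within the linear range, and normalize each reading to protein.
2. Subtract the matching atg1Δ value to remove activity that does not depend on autophagy.
3. Calculate the increase from two to six hours for each independent culture.
4. Compare those increases between strains, and give the difference with a confidence interval so that readers can see how large an effect you can exclude.

If the interval is narrow and includes zero, report no detectable enhancement of bulk autophagy over this period of nitrogen starvation.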